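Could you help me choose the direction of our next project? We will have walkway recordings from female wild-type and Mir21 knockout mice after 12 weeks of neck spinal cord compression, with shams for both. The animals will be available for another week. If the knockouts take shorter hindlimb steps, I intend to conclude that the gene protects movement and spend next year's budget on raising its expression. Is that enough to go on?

Test motor performance before committing the money. Film every mouse swimming at 25–30°C, and calculate speed only from unbroken swims clear of the walls.

Your choice depends on which genotype is more capable, and stride length misleads on exactly that point. After 12 weeks of cervical compression, female Mir21 knockouts step shorter than wild types while outperforming them in swimming and on the rotarod, an accelerating rod. The advantage you would overlook exceeds half, so you could spend a year pushing expression the wrong way.

In the same week, let the mice settle for an hour, then count withdrawals to ten touches per paw with a 0.4 g von Frey filament. Reanalyze strides at matched walking speed. If the shams share the gap, judge each genotype against its own shams. Put gait, swimming and sensitivity into the proposal as three distinct results.

"Does anyone know why the better swimmers would take smaller steps?"

The reason is unsettled. The knockouts are more sensitive, so they might be guarding against pain, or they might walk that way even without injury. Under either explanation, short steps cannot justify raising expression. Hold the budget until you have the swim speeds.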